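Whenever you hang something on a molecule, you alter the surface that its neighbours meet. Take ubiquitin, a small protein that enzymes attach to other proteins. Give it six histidines as a handle, and one substrate may accept it poorly while another is unaffected, possibly because of charge. Identical reagents in every tube then produce a reproducibly wrong ranking.

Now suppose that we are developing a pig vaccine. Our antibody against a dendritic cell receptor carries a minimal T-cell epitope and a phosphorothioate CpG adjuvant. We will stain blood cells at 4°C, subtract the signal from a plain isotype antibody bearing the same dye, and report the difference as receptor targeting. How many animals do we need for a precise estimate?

Before calculating, look at what we are subtracting. One reagent has attachments that the other lacks, so any interaction they create lands in our difference. Our cargoes correspond to the histidine handle, except that they may add binding, and we cannot simply leave them out. More pigs could just tighten the error bars around an overestimate.

With mouse dendritic cells, a coupled minimal ovalbumin epitope binds independently of the targeted receptor, even on ice. CpG adds another route, and can make targeted and isotype conjugates almost indistinguishable. In pigs, that is grounds for a pilot.

So load the isotype with matching cargo, and examine receptor-high and receptor-low cells. Fifteen minutes before staining, add 100 µg/ml unlabelled antibody, 15 µM free peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide, singly and together. If the peptide binds, try a longer one or a genetic antigen fusion, then retest with CpG attached. Calculate animal numbers from the variation in that final reagent's receptor-blockable signal.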